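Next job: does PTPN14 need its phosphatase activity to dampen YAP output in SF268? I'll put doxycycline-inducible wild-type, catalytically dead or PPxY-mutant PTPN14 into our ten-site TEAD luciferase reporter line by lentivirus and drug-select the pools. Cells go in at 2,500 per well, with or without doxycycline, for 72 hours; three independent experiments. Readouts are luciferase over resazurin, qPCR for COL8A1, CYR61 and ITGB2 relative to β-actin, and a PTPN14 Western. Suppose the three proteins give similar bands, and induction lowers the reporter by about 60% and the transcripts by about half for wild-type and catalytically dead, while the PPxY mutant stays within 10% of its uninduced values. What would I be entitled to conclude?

The PPxY mutant is the telling comparison. Doxycycline or the burden of making a large protein could depress transcription nonspecifically, but this mutant gets the same drug, reaches a similar level and barely moves the readouts. General overexpression stress therefore cannot account for a 60% reporter drop. Resazurin corrects for viable cell number, and the endogenous transcripts agree independently of luciferase.

I can conclude that induced PTPN14 dampens YAP/TEAD output in SF268 without needing its phosphatase activity, since the catalytically dead protein works as well as wild-type. Suppression does require intact PPxY motifs, consistent with PTPN14 acting by binding WW-domain partners such as YAP or KIBRA.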